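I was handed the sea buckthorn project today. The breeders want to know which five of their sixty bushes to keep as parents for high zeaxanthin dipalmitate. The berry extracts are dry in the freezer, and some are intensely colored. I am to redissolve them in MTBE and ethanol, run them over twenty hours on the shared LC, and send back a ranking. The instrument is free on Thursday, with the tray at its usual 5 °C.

That 5 °C tray worries me. This diester can leave cold solution even with MTBE, probably by crystallizing, and losing half within a working day is plausible. I could end up ranking bushes by queue position, perhaps penalizing the richest most.

I will set 20 °C and rely on butylated hydroxytoluene, at 0.1–0.2%, against oxidation. Since I cannot assume how our extracts behave, I will first inject the darkest hourly for twenty hours and regress area on time. I will rank nothing until the hourly percentage drift, 100 × slope / intercept, is negligible.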